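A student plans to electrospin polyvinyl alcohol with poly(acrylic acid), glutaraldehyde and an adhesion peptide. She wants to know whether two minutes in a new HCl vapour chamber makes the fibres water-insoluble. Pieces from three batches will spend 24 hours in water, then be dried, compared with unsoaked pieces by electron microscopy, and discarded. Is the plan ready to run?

Model answer: The plan soaks a structure containing an unanchored additive, and such additives can escape while the structure stands. Similarly, detergent can remove the protein complex ARP2/3 from fixed leaf cells, probably because fixation holds it incompletely.

Her peptide will indeed leach. Were the mats meant for cell attachment, they would lose their advantage unless first soaked in 1 M NaOH for 12 hours.

However, that loss misleads only when the result depends on the peptide. She is asking whether the polymer fibres survive, which depends on crosslinking and is visible with or without peptide. The plan is ready. She should soak directly in water and compare the images for dissolved or fused fibres.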